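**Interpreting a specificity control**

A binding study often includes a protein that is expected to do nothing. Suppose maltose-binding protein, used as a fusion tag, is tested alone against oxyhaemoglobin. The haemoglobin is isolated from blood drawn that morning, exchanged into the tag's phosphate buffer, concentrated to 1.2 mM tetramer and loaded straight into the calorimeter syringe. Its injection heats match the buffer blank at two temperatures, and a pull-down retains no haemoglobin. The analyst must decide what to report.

Report that the tag shows no detectable binding under these conditions. A flat trace becomes suspect when millimolar oxyhaemoglobin has stood overnight without reductant, because binding can be lost even in the cold, probably through oxidation of surface residues. This haemoglobin was isolated the same day and used as soon as it was concentrated, so it had no such exposure. The second temperature addresses a chance near-zero enthalpy, and the pull-down provides independent support. The control can be accepted without repeating it in reducing buffer.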